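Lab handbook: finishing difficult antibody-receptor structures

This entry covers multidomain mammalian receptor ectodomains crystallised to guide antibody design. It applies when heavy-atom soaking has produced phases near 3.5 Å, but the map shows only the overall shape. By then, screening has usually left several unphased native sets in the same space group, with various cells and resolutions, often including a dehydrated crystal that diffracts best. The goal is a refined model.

1. Rank the natives by cell difference from the phased crystal and choose a close one, even if it diffracts worse. A 1–2% difference can suffice, whereas about 6% shrinkage may signal domain movements that defeat a single averaging operator. Identical cells add little.

2. Assess I/σ and Rpim ≈ Rmerge/√(multiplicity − 1), because Rmerge penalises repeated measurement.

3. Density-modify the map and mask tentative secondary structure, to define what should match.

4. Average in DMMULTI with consistent indexing, partner amplitudes and sigmas, and a refining near-identity operator, since the packing should be similar.

5. Cut out each domain's improved density and search separately against the best data by molecular replacement. This accommodates movement and avoids crude coordinates. A poor search suggests an internal hinge.

6. Check that weak hits adjoin confident ones, because scores alone can mislead. Build once the combined phases make every domain interpretable, and confirm with Rfree.

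These percentages rest on little evidence. If unsure, average with each partner and compare connectivity.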